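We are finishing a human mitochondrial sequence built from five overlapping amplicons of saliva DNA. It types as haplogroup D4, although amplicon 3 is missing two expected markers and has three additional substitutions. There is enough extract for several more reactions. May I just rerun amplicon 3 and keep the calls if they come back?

Rerun a second amplicon as well. This pattern suggests swapped samples, and amplicon 3 could be the only correct piece, so reproducing it cannot vouch for the remainder.

Using the original saliva extract, amplify and read all of amplicon 3 with its overlaps, plus another covering sites that distinguish D4 from the lineage those discrepancies suggest. Type them separately. If only amplicon 3 changes, replace it completely. If the other changes instead, redo the genome. Keep the calls if both reproduce and fit one lineage. Otherwise, investigate contamination or nuclear copies.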